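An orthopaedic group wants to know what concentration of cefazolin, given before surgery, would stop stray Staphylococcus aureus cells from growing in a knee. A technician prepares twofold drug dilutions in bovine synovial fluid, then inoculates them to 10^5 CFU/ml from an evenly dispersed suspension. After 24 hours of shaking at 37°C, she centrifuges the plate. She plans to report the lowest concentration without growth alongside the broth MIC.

**1. When does aggregate size need to determine the dosing time?**

It does so when bacteria incubate in synovial fluid before meeting the drug, as in a treatment model. Shaken S. aureus develops 5–30 µm aggregates after around 6 hours and visible clumps after around 9. Either can occur in infected joints, and they may respond differently, so such work calls for piloted timing and tests at both sizes.

**2. Does that concern apply to this plate?**

No, it does not. Cefazolin was already in the wells when dispersed cells arrived, so there was no drug-free period in which aggregates could grow. That order matches prophylaxis, which is what the group asked about. Waiting for clumps would answer a different question.

**3. What should the technician report?**

She should report the MIC as planned, labelled as synovial fluid dosed at inoculation. The fluid alone can raise it well above the broth value. Results vary across laboratories, so she should check that shift against her own broth comparison, with the usual growth and sterility controls.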